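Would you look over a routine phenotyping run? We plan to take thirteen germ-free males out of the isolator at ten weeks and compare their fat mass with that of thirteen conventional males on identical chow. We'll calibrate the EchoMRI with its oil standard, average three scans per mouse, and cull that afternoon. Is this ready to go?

Consider how much besides your target contributes to that measurement. When a signal is gathered from a whole object and credited to one part, other parts can inflate it, especially if the target is small. People ranking secreted peptides by RNA sequencing face this. Some transcripts collect most of their reads in a noncoding tail, nobody knows why, and a barely made peptide lands near the top.

Your equivalent of that tail is the germ-free caecum, about 3 g in an animal with only 2–4 g of fat. An oil standard has no gut contents, and averaging scans won't remove a bias. You could report similar adiposity when the germ-free mice are leaner.

So the plan needs changing. EchoMRI scores the enlarged caecum as fat to a varying degree, on limited evidence from a twentieth to nearly half of the reading. Deducting its mass from body weight won't help, and scanning without it creates a separate upward error in conventional mice.

Use the afternoon's cull for your primary measurement. Let one person take out the caecum, which would give away the group, and pass the coded carcass to a blinded colleague. That person should weigh interscapular brown, inguinal white and visceral white fat, using fixed boundaries. Report these weights as your index of adiposity.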